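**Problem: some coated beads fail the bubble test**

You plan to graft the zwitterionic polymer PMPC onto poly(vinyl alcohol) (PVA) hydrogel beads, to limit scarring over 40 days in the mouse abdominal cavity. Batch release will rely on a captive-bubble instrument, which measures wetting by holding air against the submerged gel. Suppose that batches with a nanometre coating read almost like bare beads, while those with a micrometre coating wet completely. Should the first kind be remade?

Keep the nanometre batches and check their grafting by surface phosphorus. On PVA in the mouse abdomen, this short coating leaves wetting nearly unchanged but prevents encapsulation at 40 days. The fully wetting micrometre coating produces capsules several times thicker than bare gel does, so the bubble test favours the worst beads.

Make further batches short by including 50 mM free initiator with 500 mM monomer. Implant them with bare and initiator-only beads for about 40 days, and approve the coating only if capsules are rarer and thinner than on bare beads.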